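A rapid test strip is meant to reveal a target by trapping it, with a gold label attached, at a visible line. If one antibody does both the labelling and the trapping, generous amounts of label can make the line fainter, probably by covering the sites by which the target would be caught.

A method for counting DNA breaks can also underreport. An enzyme extends each broken end with fluorescent nucleotides, but natural nucleotides in the mixture probably outcompete them, leaving some breaks unmarked. Both assays can miss something that is present because their own ingredients contend for it.

**Worked case**

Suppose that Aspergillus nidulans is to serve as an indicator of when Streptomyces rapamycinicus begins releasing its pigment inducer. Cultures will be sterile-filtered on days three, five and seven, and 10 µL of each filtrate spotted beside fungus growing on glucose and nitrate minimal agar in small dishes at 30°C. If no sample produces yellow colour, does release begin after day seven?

The dose is fixed here, but the amount of indicator drawing on it is not. An indicator that needs a certain share per unit can be silenced by its own abundance. The inducer corresponds to the antibody sites or DNA ends, and the contenders are the fungal cells. Minimal medium produces dense mycelium in which induction is barely visible, possibly because each cell receives too little. Active filtrates could thus score as empty, placing the onset too late.

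Unlike a reagent, this indicator grows, so its amount is best controlled through its food. Keep it sparse on salts agar with no added carbon or nitrogen, fed from a 15 mm plug of minimal agar. Any live bacterium used as a positive control gets its own plug of M79. Apply filtrates beside the thin mycelium, include uninoculated medium as a blank, and expect weaker colour than a living colony gives. If it is doubtful, thin the fungus further before scoring a sample as negative.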